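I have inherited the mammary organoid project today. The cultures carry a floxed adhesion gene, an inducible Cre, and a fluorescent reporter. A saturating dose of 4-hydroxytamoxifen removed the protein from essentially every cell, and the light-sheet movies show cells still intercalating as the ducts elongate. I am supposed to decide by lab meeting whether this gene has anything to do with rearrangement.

I should lower the dose to get scattered knockout cells, confirming loss by staining. Complete deletion may have left competing junctions evenly matched, whereas patchy deletion could tip them. For each exchange I'll note whether one or both separating cells, joining cells, or flanking neighbors lack the protein. Each arrangement gets its own failure fraction, since averaging would dilute a positional effect, and I'll compare it with undeleted regions and fully deleted organoids. For now I can say only that intercalation survives uniform loss, and that dependence on neighbor differences is untested.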